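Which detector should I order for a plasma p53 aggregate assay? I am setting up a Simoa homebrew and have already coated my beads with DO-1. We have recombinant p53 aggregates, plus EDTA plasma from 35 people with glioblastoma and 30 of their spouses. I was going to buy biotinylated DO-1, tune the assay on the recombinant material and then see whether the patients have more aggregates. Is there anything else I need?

Order biotinylated PAb240 too, and expect it to become your detector. Using DO-1 on both sides excludes monomers, but normal p53 forms dimers and tetramers that also repeat the epitope. This is probably why healthy plasma reads almost as high as patient plasma with that pair. PAb240 recognises a site exposed only by unfolding, so it should ignore the native protein on your DO-1 beads.

Let plasma decide between them. Run at least ten patients and ten spouses, collected identically, with each detector at 0.3 µg/mL, and include blanks. Calculate each pair's area under the ROC curve. Keep the one that separates the groups and leaves the spouses near the blank, even if its signal is several times weaker.

Use the recombinant aggregates only as a positive control. They tend to read higher with DO-1 detection and would steer you to the wrong pair.

PAb240 also binds unfolded monomers, so confirm aggregates by pull-down and super-resolution imaging against denatured monomer. Clinical evidence is still limited, so test any cutoff on independent samples.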